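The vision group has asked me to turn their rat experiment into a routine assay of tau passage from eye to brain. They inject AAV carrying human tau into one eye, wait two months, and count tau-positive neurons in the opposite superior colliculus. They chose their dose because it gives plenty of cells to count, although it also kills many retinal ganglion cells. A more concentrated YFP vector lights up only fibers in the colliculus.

What bothers me is that the useful dose destroys the projection. If disintegrating retinal terminals let vector out, collicular neurons could be expressing tau for themselves, and I would be standardizing an assay of injury. I should treat that as a leading possibility. Concentrated YFP in a healthy optic nerve says nothing about what a dying one releases.

So my first job is to put YFP vector into the same eye as the working tau dose. Comparison rats get YFP alone, with equal total particles and the same capsid, promoter and interval. I also want tau alone at the working dose and at one that spares ganglion cells, judged against the fellow eye.

Yellow collicular cell bodies confined to the damaged group would mean the assay is nonspecific. Tau without YFP, despite degeneration and sensitive staining, would support real transfer.

Vector release has only indirect support, so I will check with in situ hybridization for transgene RNA and PCR for vector genomes in isolated collicular neurons. Homogenates will not do, because they include retinal axons.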